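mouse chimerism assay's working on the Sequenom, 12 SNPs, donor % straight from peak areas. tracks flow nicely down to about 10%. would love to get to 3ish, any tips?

Three percent is plausible, though near the platform's limit. Your biggest gain is probably calibrating each SNP, since background and allele bias distort raw areas down there. Run donor DNA in recipient at 0, 1, 2, 3, 5, 10, 50 and 100%, and set each cutoff three SDs above the mean of about ten recipient-only wells.

Try subtracting each peak's area uncertainty from its area first, flooring at zero. This trims spurious donor signal but could erase weak real peaks, so keep whichever version better separates 0 from 3%.

Keep the quietest opposite-homozygote SNPs, dropping any whose donor peak sits near a sodium or potassium adduct (+22 or +38 Da) of the recipient peak. Average three or four independent PCRs with 20 to 30 ng each, then check that fresh 3% mixes reliably clear the cutoffs.

If they don't, go to droplet digital PCR, which comfortably reaches 1%.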